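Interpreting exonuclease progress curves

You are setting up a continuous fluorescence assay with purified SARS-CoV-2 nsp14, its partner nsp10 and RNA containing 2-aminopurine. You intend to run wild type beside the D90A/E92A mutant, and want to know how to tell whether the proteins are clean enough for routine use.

Don't condemn a stock just because the mutant trace climbs. A slow, nsp10-dependent climb does occur in at least one preparation, though other labs see no cleavage by FRET or gel. Test yours against an enzyme-free blank, running separately purified mutant and nsp10 singly and combined, well past the wild-type plateau. If either alone rivals the combination, suspect RNase and repurify it. If only the combination rises, wild-type carryover remains possible, so keep the stock and compare it with fresh mutant made on equipment that wild type has never touched.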